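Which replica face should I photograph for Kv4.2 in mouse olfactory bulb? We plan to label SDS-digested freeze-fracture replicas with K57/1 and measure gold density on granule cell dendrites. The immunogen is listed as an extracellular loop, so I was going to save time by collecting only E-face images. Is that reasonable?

Photograph both faces in a pilot. In aldehyde-fixed intercalated neurons of rodent amygdala, K57/1 specifically labels the P-face despite its predicted extracellular immunogen, so E-face images alone miss the signal there. Whether the olfactory bulb behaves likewise is unsettled, and you shouldn't presume either face.

Label wild-type and Kv4.2 knockout replicas together, and put a Kv4.2 C-terminal antibody on another wild-type set. If K57/1 gives P-face gold that vanishes in the knockout and follows the C-terminal pattern, accept it as specific. Then collect your main series from whichever face passes those controls.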